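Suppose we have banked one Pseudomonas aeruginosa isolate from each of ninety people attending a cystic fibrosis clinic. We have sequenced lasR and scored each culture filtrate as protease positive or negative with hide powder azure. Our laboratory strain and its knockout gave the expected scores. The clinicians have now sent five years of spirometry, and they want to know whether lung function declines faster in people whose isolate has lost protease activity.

Before fitting any model, we have to rebuild that protease column. A lasR mutant can digest hide powder normally despite losing most of its activity against casein and elastin. A successful knockout control only vouches for its own genetic background. If deficient isolates land in our positive group, a real difference between patients could fade away.

So regrow the isolates in replicate and match the filtrates by harvest OD600. Put 30 µL on a 6 mm disk on skim milk agar, and measure clearing after 16 hours at 37°C. Test the same filtrates with Elastin-Congo Red, reading released dye at 495 nm. Convert both readings using dilutions of wild-type filtrate.

With genotypes and patient outcomes hidden, draw cutoffs between proficient and deficient controls, ideally including clinical pairs. Two low results mean reduced, whatever the hide score was. Two retained activities mean intact. Repeat mixed results, and keep persistent ones separate.

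How often hide powder misleads is poorly known, so count how many labels changed. Then bring in the spirometry.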